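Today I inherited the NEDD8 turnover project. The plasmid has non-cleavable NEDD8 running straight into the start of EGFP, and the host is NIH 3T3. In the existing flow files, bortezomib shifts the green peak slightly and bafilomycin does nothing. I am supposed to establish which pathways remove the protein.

Flow counts only molecules that fluoresce, and this direct fusion is nearly dark in mammalian cells. Those flat peaks could hide real accumulation. I will add an eight-residue spacer after NEDD8, which should restore signal while keeping turnover fast. Then I will force accumulation in our cells with 10 µM MLN7243 for three hours and divide the fluorescence gain by the gain in blot intensity. If that ratio falls severalfold below a trusted destabilized GFP's on the same membrane, I will redesign. Bafilomycin gets a blot regardless.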